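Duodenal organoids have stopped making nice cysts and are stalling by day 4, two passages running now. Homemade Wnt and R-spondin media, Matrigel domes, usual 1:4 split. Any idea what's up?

My best bet is weak Wnt medium, since losing the cystic shape is a classic sign. In order, I'd check:

1. The Wnt batch may be old or poor, especially after a serum change. Use a fresh batch at 50%, and keep thawed aliquots for only a week or two.
2. R-spondin or another supplement may have faded. Remake complete medium with fresh R-spondin, Noggin and EGF.
3. A new Matrigel lot or harsh splitting could be responsible. Try the previous lot and larger fragments.

Run parallel wells with current medium, proven Wnt or Wnt surrogate, and entirely fresh medium. Cysts should return within three days in whichever fixes it. Meanwhile, split 1:2 with 10 µM Y-27632. If nothing helps, test for mycoplasma and thaw an earlier passage.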